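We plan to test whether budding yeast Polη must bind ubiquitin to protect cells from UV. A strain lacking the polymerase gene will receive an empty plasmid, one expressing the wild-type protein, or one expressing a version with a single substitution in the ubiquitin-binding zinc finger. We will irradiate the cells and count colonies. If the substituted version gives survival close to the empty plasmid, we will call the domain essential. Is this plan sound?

The whole claim rests on one substitution. To see why that matters, follow what must happen before a colony appears.

The protein has to accumulate, enter the nucleus, reach chromatin and copy past damage. Survival reflects all these steps. The gap between wild type and mutant therefore includes both the loss of ubiquitin binding and anything else the substitution disturbs. One comparison cannot separate the two.

In Polη-deficient human fibroblasts expressing Polη ectopically, a zinc finger point mutant can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation lacking the whole domain. The mutation may have a side effect, or the truncation may bypass a real requirement. For yeast this is a risk, which you can check as follows.

1. Disable the domain a second way, by truncation. Keep the catalytic core and replace any lost nuclear localization signal.
2. Match promoters and localization signals across constructs, then check protein abundance and nuclear entry.
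3. If the cut removes a PCNA-binding motif, include a full-length mutant of that motif, since the truncation also changes several things at once.
4. Measure UV survival for all constructs together, judging rescue against empty plasmid and wild type.
5. Fractionate irradiated cells with a protocol suited to yeast and immunoblot the chromatin fraction. A whole-cell blot cannot show whether the protein got there.

The interpretation follows from what the designs share. Both lack a working zinc finger, so if that alone abolished rescue, both would fail. If they do, and the truncation retains polymerase activity, conclude that the domain is probably needed. If only the truncation rescues, its other changes prevent you from treating it as the true answer. Report a construct-dependent requirement, and try a domain-only deletion or another substitution before calling the binding essential or dispensable.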